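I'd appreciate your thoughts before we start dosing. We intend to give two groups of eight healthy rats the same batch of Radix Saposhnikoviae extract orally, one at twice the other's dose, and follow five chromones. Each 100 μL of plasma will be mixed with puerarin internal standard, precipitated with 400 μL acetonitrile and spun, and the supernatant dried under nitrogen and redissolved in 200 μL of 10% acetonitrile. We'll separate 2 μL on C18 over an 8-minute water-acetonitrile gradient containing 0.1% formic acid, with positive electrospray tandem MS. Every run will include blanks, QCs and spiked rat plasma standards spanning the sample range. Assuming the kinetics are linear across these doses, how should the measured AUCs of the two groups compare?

I'll follow the chromones from the dose onwards. Both groups receive the same batch, so every constituent is doubled. In the gut, some material goes unabsorbed and some glucoside is hydrolysed, with prim-O-glucosylcimifugin becoming cimifugin, for example. More is lost to metabolism and excretion. An aglycone's AUC therefore includes what formed from its precursor, but with linear kinetics each route takes the same fraction at either dose.

Once I have plasma, four volumes of acetonitrile stop enzyme activity and release protein-bound compound. A little stays in the pellet, essentially none evaporates under nitrogen, and some of the less polar chromones could remain in the residue when I add 10% acetonitrile. Could that loss depend on dose? At plasma concentrations I should be far below solubility limits, and the spiked standards undergo the same losses, so I expect it to calibrate out.

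The supernatant also carries salts and phospholipids, which could alter ionisation. Puerarin elutes at its own time, so it won't correct every chromone perfectly. However, the standards are in rat plasma too, both groups are healthy, and each injection contains the equivalent of only 1 μL of plasma, separated over a gradient. Even a steady 30% suppression would cancel. To turn a true ratio of 2 into 1.5, I would need about 25% extra suppression, relative to puerarin, in the high-dose group alone. Circulating extract constituents are scarce beside the normal plasma background, so that seems unlikely. Finally, standards spanning the sample range would reveal any detector saturation.

I expect each chromone's measured AUC to be about twice as large in the higher-dose group, with similar dose-normalised AUCs, when compared over the same quantifiable time interval. I'd go ahead with the method as planned.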